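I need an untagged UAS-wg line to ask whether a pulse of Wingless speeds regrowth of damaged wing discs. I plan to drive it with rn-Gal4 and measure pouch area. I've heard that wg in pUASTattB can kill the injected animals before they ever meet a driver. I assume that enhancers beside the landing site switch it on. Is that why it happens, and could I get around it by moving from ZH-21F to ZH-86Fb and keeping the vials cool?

That construct can indeed kill larvae and pupae with no driver present. When it does, neither that change of site nor rearing at 18°C rescues them, and weaker DNA or extra embryos won't solve it either. It doesn't happen in every lab, though, and some make functional untagged Wg lines in that very vector.

Your explanation goes further than I would. The best guess is that the minimal hsp70 promoter makes a little Wg on its own. A vector with flanking gypsy insulators does give lines, which would fit a role for neighbouring enhancers. But it also differs from pUASTattB in other respects, any of which might account for its success.

Here is how I would proceed.

1. Obtain pJFRC81-Insulated-GGA, making sure that you aren't sent ordinary pJFRC81. At ZH-86Fb it gives lines for each of the seven fly Wnts without a tag.
2. Put wg into one copy and GFP into another. Target both to ZH-86Fb, along with any other transgene in your regrowth comparison.
3. Inject roughly 200 to 300 embryos per construct in one session. Record larvae, pupae, adults and founders to see how wg behaves under your conditions.
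4. Should wg give no founders and much worse larval or pupal survival than GFP, rebuild it. I would try the Drosophila synthetic core promoter or an FLP-removable stop cassette next, without counting on either until I had seen survivors.
5. Check the recovered lines for homozygous viability. Expect the Wg line to work but to need a balancer, and choose one you can score in larvae, such as TM6B.
6. Stain discs for Wg with and without rn-Gal4, beside discs lacking the transgene, so that you know the baseline for your pouch measurements.

Skip the cooled pUASTattB attempt, and start cloning wg into the insulated vector for ZH-86Fb.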